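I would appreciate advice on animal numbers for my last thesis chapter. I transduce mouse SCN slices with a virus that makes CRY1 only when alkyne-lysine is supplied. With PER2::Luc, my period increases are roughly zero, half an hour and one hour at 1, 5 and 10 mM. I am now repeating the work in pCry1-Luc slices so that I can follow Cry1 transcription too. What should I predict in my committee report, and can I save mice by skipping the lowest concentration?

Raise each prediction by 0.7–1 h, and keep the lowest concentration. Your working forecasts become 0.7–1 h at 1 mM, 1.2–1.5 h at 5 mM and 1.7–2 h at 10 mM. Use addition, because the lowest effective dose can move and multiplying zero would hide that.

The reason to adjust is that one of your reporters modifies a partner of the protein you induce. CRY1 binds PER2, which has been a luciferase fusion in all your recordings so far. With native PER2, pCry1-Luc SCN appears more sensitive to added CRY1, even when baseline periods agree. Tell your committee that this is provisional, since the evidence is narrow and altered binding has not been demonstrated.

Then proceed in this order.

1. Run a pilot with both genotypes and the same virus preparation to check the gap and estimate variability.

2. Budget for detecting a discounted response at 1 mM, say 0.5 h. With two planned tests against vehicle and 80% power, use n ≈ 19 × (SD/effect)² + 1. An SD of 0.4 h calls for 14 slices per group, but an SD of 1 h calls for 77, so update this after the pilot.

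3. Make 10 mM your second test and prepare about 25% more slices for it, or 18 in place of 14. The transcriptional signal damps more strongly, and some traces may become impossible to fit. Retain 5 mM to describe the middle of the curve, and list excluded slices by dose.

4. Show that the longer period is sustained across several cycles and recovers when you wash out the alkyne-lysine. Record a second signal, such as calcium, in those same slices. A constant delay in reporting cannot change steady-state period, and agreement between the signals would support a real slowing of the clock.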